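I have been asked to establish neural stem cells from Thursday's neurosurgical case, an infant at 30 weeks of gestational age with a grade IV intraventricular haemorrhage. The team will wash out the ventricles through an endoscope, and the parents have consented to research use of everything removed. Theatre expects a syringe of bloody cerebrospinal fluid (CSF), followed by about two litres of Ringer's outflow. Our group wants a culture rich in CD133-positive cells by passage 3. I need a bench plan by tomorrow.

The biggest decision is what goes into the flask. Spinning down both litres feels thorough, but cultures from the washings tend to be only about a quarter CD133-positive at passage 3, against roughly two thirds from the undiluted CSF. Stem cell medium will not close that gap for me. Perhaps shed cells collect in the standing fluid and leave with it, although that is untested. Pooling would probably cost purity, so I will grow the first syringe alone.

1. I will ask the surgeon to draw CSF into a 50 mL syringe on the outflow channel, with minimal suction, before any Ringer's enters. It gets capped and labelled "first draw". Any backup washings get their own flasks.
2. I will spin it promptly at 370 × g for 10 minutes. I need not remove red cells.
3. The pellet goes into DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF2 and 10 ng/mL LIF.
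4. I will plate on Matrigel at several densities, since no starting density is established.
5. At 24–48 hours I will change the medium and look for small aggregates among the erythrocytes.
6. At each passage I will seed 12,000 cells/cm², allowing about four days per doubling.

At passage 3, flow cytometry should show around 60% CD133 and no CD45, though donors vary widely. Some CD34 would not by itself mean blood contamination. I also want most cells to express SOX2, nestin and NKX2.1, with little PAX6. If purity falls short, I will sort magnetically for CD133 after expansion, because further passaging is unlikely to raise it.

The evidence is thin and confined to preterm grade IV bleeds. Staining Thursday's backup at the same passage will give me a first local check.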